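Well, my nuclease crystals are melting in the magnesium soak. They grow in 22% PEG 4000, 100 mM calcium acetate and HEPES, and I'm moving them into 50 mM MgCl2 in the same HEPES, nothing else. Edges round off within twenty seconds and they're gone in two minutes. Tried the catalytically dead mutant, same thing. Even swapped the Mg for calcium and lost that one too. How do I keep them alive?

Your soak has no PEG, so the crystals are dissolving for lack of precipitant. Losing them with the dead mutant and with calcium fits that, and argues against cleavage or magnesium being responsible.

1. Make the soak with 25% PEG 4000, 50 mM MgCl2 and the same HEPES concentration and pH. Going a few percent above the growth PEG compensates for the absence of dissolved protein. For 1 mL, use 500 µL of 50% PEG and 50 µL of 1 M MgCl2, plus buffer and water, and mix thoroughly.

2. Replace the salt you are removing. Adding about 150 mM sodium acetate roughly restores the ionic strength. Keep any salt or essential ligand contributed by the protein stock too.

3. Rinse the crystal in this solution without magnesium to remove free calcium, which competes for the site and inhibits many nucleases. Then transfer it to 10 to 20 µL of soak at the growth temperature, sealing the drop for anything beyond a few minutes.

4. Cryoprotect briefly in the complete soak containing 15 to 20% ethylene glycol or glycerol, made up so that the PEG is not diluted. Try soaks of about 1, 5 and 30 minutes. If substrate is bound, the active enzyme may cleave it, so use the mutant for an intact complex.

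Before risking good crystals, watch a poor one for ten minutes in the new soak and another in reservoir solution. If both round off, raise the PEG to 28 to 30%. If only the soaked one suffers, particularly by cracking, exchange the solution in three or four steps of a few minutes each.

Should they still fail as the last calcium leaves, it probably supports a lattice contact. Try 100 mM magnesium acetate as a direct replacement, skipping the rinse, or retain 2 to 5 mM calcium and check the active site for its anomalous signal. Gentle glutaraldehyde vapor crosslinking is the last resort.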